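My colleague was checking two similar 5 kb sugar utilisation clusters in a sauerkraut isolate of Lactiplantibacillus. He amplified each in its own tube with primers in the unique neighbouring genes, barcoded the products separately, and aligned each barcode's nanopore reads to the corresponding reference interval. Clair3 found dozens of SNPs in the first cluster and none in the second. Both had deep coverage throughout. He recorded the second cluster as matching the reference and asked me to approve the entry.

Rejecting this entry just because the clusters are duplicated would throw out a valid conclusion. Empty call sets become doubtful when a long repeat is also crowded with variants and reads from both copies compete for the same alignment positions. Misplaced reads then supply the reference base at a changed site, and a haploid caller may stay silent while coverage looks ordinary.

Here, each read's origin was fixed before sequencing. Unique flanking primers selected one cluster per tube, the barcodes preserved that separation, and each read set was aligned only to its own interval. The aligner had no opportunity to put reads from the first cluster onto the second. The many SNPs in the first therefore cast no doubt on its partner.

An ordinary amplicon review is enough. Confirm the product size, trim the primers, check that full-length reads cover the target, and look over any filtered calls. If those are in order, approve the entry as identical to the reference between the primers. Neither another caller nor an assembly is needed.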